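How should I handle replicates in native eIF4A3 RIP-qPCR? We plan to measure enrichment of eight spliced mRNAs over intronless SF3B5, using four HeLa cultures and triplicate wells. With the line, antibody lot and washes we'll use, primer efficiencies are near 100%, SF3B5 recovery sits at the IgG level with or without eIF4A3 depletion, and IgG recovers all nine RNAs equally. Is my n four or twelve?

All your replicates share one presumed blank, and if a blank carries real signal, replication only makes the underestimate more precise. Migration assays face this when cells drift directionally in a supposedly gradient-free control. Here it would require eIF4A3 to pull down your reference. That can happen, since intronless RNAs as a class crosslink to eIF4A3 and Casc3, and mixed results between labs are why each reference needs local validation.

Yours, however, matches IgG and ignores depletion under these very conditions. There is no appreciable specific signal to divide out, and its background matches that of your targets.

Go ahead with SF3B5, with n equal to four. Average the triplicate wells, calculate percent input, and take one log target-to-reference ratio per culture. Report each target's mean and confidence interval.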